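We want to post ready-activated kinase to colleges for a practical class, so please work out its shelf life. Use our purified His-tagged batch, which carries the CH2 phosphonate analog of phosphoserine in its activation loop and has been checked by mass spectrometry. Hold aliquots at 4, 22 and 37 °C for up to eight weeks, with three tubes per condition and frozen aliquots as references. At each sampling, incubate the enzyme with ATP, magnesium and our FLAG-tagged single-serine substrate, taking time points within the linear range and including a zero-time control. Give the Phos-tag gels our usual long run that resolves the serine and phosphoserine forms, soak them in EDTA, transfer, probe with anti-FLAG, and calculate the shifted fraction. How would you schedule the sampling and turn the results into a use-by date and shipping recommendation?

The obvious way for an activated kinase to expire is to lose its activating phosphate, but ours is attached through a carbon-phosphorus bond that phosphatases cannot hydrolyse. The enzyme could still unfold, aggregate, be clipped or stick to the tube. All of those would reduce the activity a college receives, so the assay rightly counts them.

I also need the shifted band to represent product. The phosphonate stays on the kinase, while the substrate receives ordinary phosphate from ATP, so our established gel separation applies. Anti-FLAG should not detect the His-tagged enzyme, even if it phosphorylates itself, and a single serine should give one product band. The zero-time control covers any pre-existing shift. Phosphorylated protein can transfer poorly from Phos-tag gels, but the EDTA soak addresses that, and a consistent residual bias should largely cancel against the frozen reference at low conversion. I see no strong reason to alter the assay.

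I am less sure how decay will vary with temperature, because unfolding at 37 °C may have little to do with slow losses in a refrigerator. The warm samples can tell me about transit, but the date must come from the cold ones.

I will go ahead as planned, sampling on days 0, 2, 7, 14, 28, 42 and 56, with three fresh tubes per temperature and frozen references each time. I will express each slope of shifted fraction against reaction time as a percentage of the reference. The use-by date will be the last sampling at 4 °C through which the lower 95% confidence bound stays above 80%, capped at eight weeks. If both warmer conditions show negligible loss at seven days, I will recommend ordinary post with refrigeration on arrival. Otherwise, the kinase will travel overnight with cold packs.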